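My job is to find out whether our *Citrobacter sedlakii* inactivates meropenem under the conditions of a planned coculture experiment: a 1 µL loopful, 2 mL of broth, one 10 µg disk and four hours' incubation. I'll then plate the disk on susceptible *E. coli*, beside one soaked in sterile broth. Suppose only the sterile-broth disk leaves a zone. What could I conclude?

This is a great many cells for a little drug, and at such ratios even sluggish hydrolysis can finish the supply. The setup is essentially the clinical carbapenem inactivation test, in which this species can be positive with only its chromosomal serine enzyme SED-1. Adding EDTA can even make it look like a metallo-β-lactamase producer, perhaps by suppressing the cells.

But that becomes an error only when someone infers an enzyme class, or resistance at ordinary density. I am asked whether active drug disappears at exactly the density being tested. A weak enzyme multiplied by many cells gives the same true answer as a strong one. I'll run it unchanged, and conclude from that result that this suspension inactivates meropenem under our conditions.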